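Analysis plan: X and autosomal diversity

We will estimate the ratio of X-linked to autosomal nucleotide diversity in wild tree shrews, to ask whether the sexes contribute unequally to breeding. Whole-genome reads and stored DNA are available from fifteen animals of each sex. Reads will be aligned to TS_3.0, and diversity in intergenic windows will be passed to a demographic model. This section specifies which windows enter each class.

Windows will be classified by DNA depth before diversity is calculated. Although TS_3.0 lists no Y, its X at about 4.54–6.14 Mb is male-only and likely represents misassembled Y. The first 3.1 Mb of chromosome 26 appears similar. Classification by name could therefore put male-only sequence into both terms of our diversity ratio.

For each animal, mean window depth will be divided by autosomal depth. The female average of these values will then be divided by the male average. This step will include zero-coverage sites and precede missingness filters, which would discard the evidence.

Ratios near two will support X-specific status, and ratios near one will support autosomal or pseudoautosomal status. Pseudoautosomal boundaries will not be imported from another species. Ratios below about 0.3 will identify candidate Y, with this scaffold cutoff serving as an initial value for windows. Because Y sequence can exceed it, passing the cutoff alone will not qualify a window for either class.

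Candidates will be confirmed by male-specific PCR. The model will be fitted with misplaced blocks excluded from both diversity estimates.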